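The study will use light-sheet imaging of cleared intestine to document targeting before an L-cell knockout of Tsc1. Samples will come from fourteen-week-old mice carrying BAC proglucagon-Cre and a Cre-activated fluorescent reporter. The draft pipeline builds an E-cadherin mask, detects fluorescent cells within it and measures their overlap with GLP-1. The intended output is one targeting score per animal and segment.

A score computed inside that mask would overstate specificity. It discards the villus cores, where this driver marks hormone-negative mesenchymal cells that emerge during the first weeks of life. We will therefore analyse the lamina propria as a primary compartment alongside the epithelium.

Segments, including proximal duodenum, will be stained for GLP-1, vimentin and α-smooth muscle actin, using adjacent pieces if channels are limiting. Detection will retain spindle shapes and lacteal-like strands, and will cover many villi because labelling is patchy. Position, shape and hormone signal will jointly determine identity, since vimentin also occurs in some L cells. Confocal stacks will resolve merged objects.

For each animal and segment, we will divide reporter-positive GLP-1 cells by all GLP-1 cells for coverage, and by all reporter-positive cells in both compartments for specificity. We will also report the proportion of labelled cores and repeat the imaging in knockouts.

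Stromal deletion can apparently produce a phenotype, although this is not established for Tsc1. We will test expression and recombination in separated fractions, and require confirmation with an epithelium-restricted driver if both express it.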